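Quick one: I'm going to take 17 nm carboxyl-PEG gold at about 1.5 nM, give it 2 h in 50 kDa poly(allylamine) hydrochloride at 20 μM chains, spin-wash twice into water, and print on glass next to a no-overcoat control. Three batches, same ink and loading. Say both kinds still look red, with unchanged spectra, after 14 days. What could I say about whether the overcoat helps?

An incomplete overcoat could make the two preparations behave alike, so the polymer supply matters. Here there are about 13,000 chains per particle, each with roughly 500 amine units, for a gold surface of about 900 nm². Even allowing for the larger PEG shell, saturation should need only tens to hundreds of chains. A shortage is therefore very unlikely, and a positive zeta potential after washing would confirm coating.

The more important limit is what the control experiences. Red colour and an unchanged plasmon band indicate that the gold cores have not moved appreciably closer or fused. PEG already keeps them apart, and drying on glass largely immobilises them. An overcoat can show protection only if the control deteriorates.

The supported statement is that both formulations remained optically stable for 14 days under these conditions, with no detectable benefit from the overcoat. It was unnecessary for that period, but could still help under harsher conditions. To find out, both kinds of print should face a relevant stress, such as humidity cycling, salt exposure or heat, increased until the control changes, followed by comparison of peak shift, broadening and retained absorbance.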